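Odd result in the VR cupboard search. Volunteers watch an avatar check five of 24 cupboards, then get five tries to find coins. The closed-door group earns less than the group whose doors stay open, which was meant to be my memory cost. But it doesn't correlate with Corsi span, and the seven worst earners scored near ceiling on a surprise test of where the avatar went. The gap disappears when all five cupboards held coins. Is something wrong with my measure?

Your measure is probably recording something real, but it isn't a pure memory cost. My best bet is that closing the doors leads a minority to retrace the avatar's visits, empty cupboards included. That costs nothing when all five held coins, and in a group average it looks like forgetting. Your surprise test shows that they know where the avatar went, but not whether they know what it found.

There are three explanations worth separating.

1. They copy regardless of outcomes, to save effort or because five tries after five demonstrations looks like a recall test. Say explicitly that any cupboard can be chosen, and give a different number of tries, but check again, since copying can survive practice and well-understood instructions.
2. They remember the locations but lose track of which held coins. Corsi requires no binding of place to outcome, so it could easily miss this. If so, you still have a memory cost.
3. They think empty cupboards may refill once closed, which makes rechecking sensible. Explain that the contents are fixed, and check this with a question before starting.

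Start with your existing logs, classifying each choice as seen with coins, seen empty or unvisited. Skipping known coins while opening known empties suggests confused outcomes. Following the avatar's exact order suggests copying, while collecting the coins first and then trying the empties suggests good memory and a mistaken belief about the rules.

Next, leaving out all-coin demonstrations, flag anyone who picks the avatar's whole set on at least half their trials, and try other cutoffs too. Guessing rarely does this: someone who remembers three coins and guesses the rest matches once in 210 trials. See whether your seven worst earners are flagged, compare the proportion between groups, and report the gap with and without them. If it largely vanishes, it lies with that subgroup, though this is descriptive because closing the doors affects who copies.

Choices alone cannot establish why people copy, so run a dozen or so new closed-door volunteers, replacing the final search with a surprise "coins or empty?" test for each visited cupboard, then asking about refilling and what they were trying to do. You may need more to catch several copiers. If that is ambiguous, add a condition in which the doors close but carry a marker showing their contents. A gap that survives the markers is hard to blame on memory.

Use each person's choice types as your main outcome from now on, since earnings also include luck at the unvisited cupboards.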